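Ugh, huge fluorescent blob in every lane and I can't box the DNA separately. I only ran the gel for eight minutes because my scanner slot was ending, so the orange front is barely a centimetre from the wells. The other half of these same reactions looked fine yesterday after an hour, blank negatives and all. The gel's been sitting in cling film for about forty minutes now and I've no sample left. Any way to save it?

Yes, very probably. Put the gel back in the tank now and finish the run. The blob is almost certainly unincorporated fluorescent nucleotide, which hasn't had time to separate from the DNA in eight minutes. Yesterday's result says the reactions are fine, and long DNA barely diffuses in forty minutes. The free dye will have spread a little, but it will still migrate.

Unwrap the gel, seat it squarely in its original orientation with the wells at the negative end, and cover it with the same kind of running buffer. Use yesterday's voltage for another 50 to 55 minutes, or until the orange front reaches the same position. Keep the light off it, and resist turning up the voltage, since heat will smear the bands. Check after a couple of minutes that the gel hasn't floated and the front is moving the right way.

While it runs, find another scanner slot. If there's a wait, finish the run anyway, then keep the gel wrapped, damp and dark in the fridge. Genomic bands will tolerate a few hours, and usually overnight. If you know from yesterday's image where the free dye ends up, cut that part off before storing it so it can't diffuse back. Wipe the scanner glass and use yesterday's settings, checking that the bands aren't saturated.

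If the blob is still too close, run for another 15 to 20 minutes. If it has moved away but left a general haze, rock the gel in fresh buffer for two or three 15 minute washes and rescan. Do any total DNA post-stain after you have a good image of the label.

Use equal boxes with local background subtraction, and check that the negatives are blank at DNA height. If they are, quantify as usual. If they won't clear, rely on yesterday's gel, since these were the same reactions and you've only lost a repeat measurement.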